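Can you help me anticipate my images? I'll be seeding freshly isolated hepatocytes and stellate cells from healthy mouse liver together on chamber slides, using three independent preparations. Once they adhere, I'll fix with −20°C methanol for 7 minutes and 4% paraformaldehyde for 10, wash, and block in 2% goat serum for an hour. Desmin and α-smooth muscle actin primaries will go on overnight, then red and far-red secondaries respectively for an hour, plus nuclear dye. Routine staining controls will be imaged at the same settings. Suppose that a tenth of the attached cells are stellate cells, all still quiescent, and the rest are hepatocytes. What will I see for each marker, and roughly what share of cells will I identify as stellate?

The two stains report different things in your culture. Desmin marks intermediate filaments in mouse stellate cells, including quiescent ones, whereas α-smooth muscle actin appears with activation, usually over several days on a stiff surface. Hepatocytes express neither appreciably. Cold methanol permeabilises the cells and preserves these filaments, so the antibodies should have access without detergent.

The main competing signal is autofluorescence from hepatocytes, which are rich in flavins and other fluorescent material. To inflate your count, it would have to resemble bright filaments in small cells. It is generally strongest in blue and green, and should give only diffuse or granular background in large cells in your red channel, with less in far-red. Stellate-cell vitamin A fluoresces under ultraviolet excitation and will be largely extracted by methanol, so it should not mimic either marker. If no stellate cells were present, you would see only that hepatocyte haze, much as in your no-primary control.

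You could also miss stellate cells with weak desmin or those tucked against hepatocytes. Most mouse stellate cells stain detectably, though, so I would expect a modest undercount. Count cell bodies, because binucleate hepatocytes would inflate a denominator based on nuclei.

Expect scattered small cells with red, filamentous desmin around the nucleus and in any early processes, among much larger, desmin-negative hepatocytes with one or two round nuclei. The far-red channel should be at or near background in both populations, without actin stress fibres. That is the expected quiescent appearance, provided your positive control stains. You should identify roughly 10% of cells as stellate, perhaps slightly fewer, as desmin-positive, α-smooth muscle actin-negative cells.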